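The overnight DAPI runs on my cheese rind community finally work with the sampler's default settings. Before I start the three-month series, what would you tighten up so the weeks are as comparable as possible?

Keep the settings that work, and add one batch of fixed reference cells to run throughout. A pooled rind sample or a stable single strain will do. Make about twice as many single-use aliquots as you expect to need, and put one through the sampler at the start and end of each night, because beads cannot reveal staining drift.

- Standardize rind area, depth, homogenization and filtration, and take three separate patches per time point, since rinds are patchy.
- Keep fixation and storage times constant, and dilute to the same cell concentration so the dye per cell stays similar.
- Freeze one DAPI lot in dark aliquots, and make working solution on a fixed schedule.
- Save the program and record what is actually in every bottle, including the cleaner and rinses. Compare any replacement side by side first.
- Hold gains, threshold, flow rate and gates constant, run beads each session, and collect the same number of cells, ideally 50,000 or more.
- Randomize sample order, and include a stained blank after a dense sample to track carryover.

Before week one, run the reference on three separate nights to set limits for peak position, peak width and gate proportions. Keep a fixed backup of every sample too, so that a failed night costs you only a rerun.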